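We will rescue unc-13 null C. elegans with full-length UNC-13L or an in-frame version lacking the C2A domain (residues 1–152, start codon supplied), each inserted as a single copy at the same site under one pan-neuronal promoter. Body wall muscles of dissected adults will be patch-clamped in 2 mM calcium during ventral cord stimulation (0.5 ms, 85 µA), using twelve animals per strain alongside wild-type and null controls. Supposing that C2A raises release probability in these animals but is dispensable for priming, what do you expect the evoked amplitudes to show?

Evoked amplitudes should be clearly smaller with the C2A deletion than with full-length UNC-13L, but well above those of the nulls, which will barely respond. Full-length rescue should approach wild type.

Amplitude depends on the number of primed vesicles, their release probability and the muscle's response to each. Under your supposition, the deletion preserves the pool but lowers the fraction released by one stimulus, and a neuronal transgene should leave muscle sensitivity unchanged. Release in 2 mM calcium is unlikely to be saturated enough to hide this, and twelve animals per strain is reasonable for detecting a substantial drop.

Could a shortage of the truncated protein produce the smaller current instead? Copy number, insertion site and promoter are matched, and the in-frame deletion removes a separately folding domain far from the priming region, so there is little reason to expect a large loss. A serious shortage would also shrink the primed pool, which your premise takes to be intact. The design suits the prediction of partial rescue through reduced release probability.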